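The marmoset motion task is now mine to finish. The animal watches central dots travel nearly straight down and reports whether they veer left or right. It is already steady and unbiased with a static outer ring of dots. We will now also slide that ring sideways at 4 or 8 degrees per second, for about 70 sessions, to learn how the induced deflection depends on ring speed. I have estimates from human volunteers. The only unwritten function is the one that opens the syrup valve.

My first thought was to flip a coin near vertical and score everything else physically. But the ring would make the scored errors one-sided, so the marmoset would profit from leaning against it. Always or never paying near vertical fails likewise. My speed curve would partly measure training.

So the valve needs a running estimate of subjective vertical. With static trials interleaved, I'll fit Pr(right) = λ + (1 − 2λ)Φ((angle − P_c − D)/S_c). Φ denotes the cumulative normal, λ lapses, S_c noise, and D a decision bias common to every ring. Each ring velocity gets its own perceptual shift P_c, with static fixed at zero.

The human estimates seed the P_c priors, widened for daily variation and later refitted from the marmoset's sessions. Once each condition has appeared, I'll update every trial. Syrup follows "right" above P_c's current mean and "left" below it. Adding D would excuse side preferences, so I won't.

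Evidence for this is slim. I'll check recovery on simulated learners first, then watch for deflections dwindling across sessions.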